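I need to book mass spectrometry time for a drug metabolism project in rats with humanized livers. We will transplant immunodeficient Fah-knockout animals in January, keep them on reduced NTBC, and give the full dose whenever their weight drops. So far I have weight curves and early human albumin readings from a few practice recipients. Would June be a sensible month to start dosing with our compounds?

Your date depends on the hosts surviving, so change the rescue rule first. Rat weight can miss serious liver damage, and reduced NTBC still kills if continued. Starting a week before transplantation, run dated cycles of seven days on 0.2 mg/L and four on 5 mg/L. Rescue sick animals sooner, but allow no overruns, as nine-day phases can halve your cohort. These settings have limited support, so pilot them in untransplanted animals. Book provisionally for August, subject to albumin readings, and expect only about a third of the liver to be human in good recipients.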